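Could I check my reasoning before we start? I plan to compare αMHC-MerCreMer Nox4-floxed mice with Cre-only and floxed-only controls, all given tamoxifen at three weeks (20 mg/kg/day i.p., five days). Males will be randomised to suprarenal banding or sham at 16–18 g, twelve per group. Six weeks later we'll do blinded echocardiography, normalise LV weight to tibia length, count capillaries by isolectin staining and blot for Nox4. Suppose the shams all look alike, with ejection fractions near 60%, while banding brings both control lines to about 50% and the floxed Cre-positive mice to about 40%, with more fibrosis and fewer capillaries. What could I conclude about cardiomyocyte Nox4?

The comparison that matters is among the banded mice, where the knockouts lose about 20 points of ejection fraction and both control lines lose about 10. Could tamoxifen account for that? It can depress cardiac function, particularly alongside MerCreMer, but your dose is modest, the effect is usually transient, and the echo comes more than six weeks later. Every group also gets the same course. Lasting drug or Cre injury should show in the Cre-positive shams, which look normal, and any hidden vulnerability to overload should show in the banded Cre-only mice, which match the floxed-only mice. So tamoxifen doesn't explain the gap.

With your blot confirming the deletion, that leaves the loss of Nox4. The lower capillary count fits a role in maintaining blood supply during hypertrophy, although it doesn't establish that as the mechanism.

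You could conclude that, in these young males, cardiomyocyte Nox4 is dispensable for resting systolic function but protects the pressure-overloaded heart, preserving contraction and capillary density and limiting fibrosis.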